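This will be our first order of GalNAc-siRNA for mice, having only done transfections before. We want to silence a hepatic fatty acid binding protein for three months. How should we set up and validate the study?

Run a short pilot before buying enough for three months. Assuming your target is Fabp1, it's very abundant, so choose the dose by protein loss.

- Order two independent, fully stabilised mouse siRNAs and a non-targeting GalNAc control with matching chemistry. Ordinary transfection siRNAs won't survive in vivo. If none are validated, screen several by free uptake in fresh primary mouse hepatocytes.
- Pilot single subcutaneous doses of 1, 3 and 10 mg/kg in PBS, with three or four mice per dose and time point. Measure liver mRNA and protein around days 10 and 28.
- Take the lowest dose giving at least 80% protein loss. About 3 mg/kg every two to four weeks is typical, adjusted to the recovery you see.
- For the main study, randomise mice to PBS, control and each siRNA. Eight to twelve per group is usual, depending on endpoint variability. Add a few for a six-week check.
- Track weight, food intake, ALT and AST. At the end, confirm protein knockdown and assess histology and liver triglyceride blind, after a consistent fast.
- Check the intestine, where Fabp1 should be spared, and other liver FABPs and SCP-2 for compensation.

Six 3 mg/kg doses need about 0.55 mg per 30 g mouse, so order that plus 30%. If repeated injections are impractical, AAV8-shRNA is a single-dose alternative, though less adjustable.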